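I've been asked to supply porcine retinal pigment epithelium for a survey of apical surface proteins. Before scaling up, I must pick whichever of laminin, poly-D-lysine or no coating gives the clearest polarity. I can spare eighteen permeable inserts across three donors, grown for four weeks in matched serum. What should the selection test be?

I need to know how cells are organized, yet I'm altering the surroundings that their secretions pass through. A proxy collected outside a cell can shift with those surroundings while the cell stays the same.

VEGF would be my obvious proxy, since it normally leaves basally. But at four hours, polarized cultures can show no bias on laminin and an apical one on poly-D-lysine. Binding to the coating and insufficient time for apical clearance are both unproven explanations. Either way, I could scale up uncoated inserts in the false belief that the others had failed.

So the test will be where BEST1 lies in the membrane, with VEGF as backup evidence at most. After fixation and sucrose, I'll cut 10 µm frozen cross-sections, stain, and image at 63×. I'll rank on the donor-averaged ratio of basolateral to apical fluorescence, each divided by its signal area, and require a value above one.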